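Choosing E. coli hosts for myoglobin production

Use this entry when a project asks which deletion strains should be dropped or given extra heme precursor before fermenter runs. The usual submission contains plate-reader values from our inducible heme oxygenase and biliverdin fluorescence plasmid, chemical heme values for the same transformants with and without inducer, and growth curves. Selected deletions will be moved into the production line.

A sensor that consumes heme can change the difference between strains, possibly even uninduced, because promoters leak. Production hosts will lack the sensor, so a deletion rejected as heme-poor could actually be heme-rich.

1. Treat the submission as a screen. Chemical agreement and healthy growth cannot show what cells would contain without the plasmid.
2. Regrow each candidate and its parent with induced sensor, uninduced sensor and empty vector. Use replicate cultures with matched medium, heme supply and harvest time, because these also affect heme.
3. Determine heme chemically per unit biomass, since empty-vector cells give no sensor signal. Calculate R = candidate / parent for each condition.
4. Put a confidence interval on log(R with sensor) − log(R with empty vector) to identify construct-dependent effects.
5. Check empty-vector samples by both pyridine hemochrome and porphyrin fluorescence, subtracting an unheated blank from the latter to remove existing protoporphyrin. Defer the decision if they disagree.
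6. Decide on rejection or feeding from the empty-vector R only. Check each candidate, because no reversal frequency or correction factor is known.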